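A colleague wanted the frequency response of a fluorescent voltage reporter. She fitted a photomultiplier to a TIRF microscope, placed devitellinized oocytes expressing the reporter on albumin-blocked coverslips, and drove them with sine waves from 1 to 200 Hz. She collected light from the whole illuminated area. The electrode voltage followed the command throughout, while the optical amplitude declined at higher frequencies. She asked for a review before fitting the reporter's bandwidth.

Blocking with albumin and trusting the electrode is customary, but neither ensures that the illuminated membrane follows the command. Current reaches that membrane through the film of saline above the glass, which albumin widens by mere nanometres. The film's resistance and the membrane's capacitance form a low-pass filter, whatever the detector, so her fit could describe the mounting.

She should repeat the sweeps with the membrane raised on a hydrated, conductive layer thin enough for evanescent excitation. High-molecular-weight polyethylenimine provides one despite being cationic. She can treat clean coverslips with the 750 kDa polymer, at about 8.6 mg/mL in saline, for half an hour, then wash thoroughly and mount the cells without draining the chamber.

The control is to run the same sweeps with the fast dye di-8-ANEPPS, on treated and untreated glass. Its response must stay flat to several times the bandwidth she hopes to claim. If it does not, she needs a modified coating or a smaller footprint. The layer's performance below a millisecond is unproven, so the highest frequencies also need cut-open fluorimetry.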